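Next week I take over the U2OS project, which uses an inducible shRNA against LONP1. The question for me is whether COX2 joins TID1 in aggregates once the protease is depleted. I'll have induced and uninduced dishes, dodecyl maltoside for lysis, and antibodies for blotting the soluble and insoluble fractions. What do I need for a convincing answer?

My instinct is to handle the lysates gently, but that would make these two proteins look misleadingly alike. Both pellet from mild extracts of LONP1-depleted human cells. With sonication, the COX2 pellet shrinks, whereas TID1, like CLPX, stays insoluble. Above all, then, I need to sonicate before centrifuging.

After 30 minutes on ice in 1.5% detergent, I'll split each lysate and give one half eight 5-second pulses, still on ice. Both halves spin at 4°C for 20 minutes at 20,000 × g. I'll keep the supernatants, rinse the pellets twice in PBS and dissolve them for an hour in 8 M urea with 1% SDS, matching the input volume. Loading equal volumes lets me divide each pellet signal by the sum of both fractions. Total COX2 falls too, so it gets its own panel.

Whether the pulses finish extracting membranes or shatter real aggregates is unsettled, and I'll claim neither. If the excess over uninduced cells persists, I'll write "strongly insoluble, consistent with aggregation." If it disappears, I'll write "detergent-insoluble but sonication-sensitive."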